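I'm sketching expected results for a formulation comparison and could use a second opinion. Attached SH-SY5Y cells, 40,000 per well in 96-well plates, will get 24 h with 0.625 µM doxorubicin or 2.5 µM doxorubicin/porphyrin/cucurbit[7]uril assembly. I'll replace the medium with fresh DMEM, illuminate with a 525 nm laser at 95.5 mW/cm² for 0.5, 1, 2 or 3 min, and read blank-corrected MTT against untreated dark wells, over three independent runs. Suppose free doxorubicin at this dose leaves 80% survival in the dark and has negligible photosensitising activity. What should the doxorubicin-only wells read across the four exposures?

Let's start with the light dose: our four exposures deliver about 2.9, 5.7, 11.5 and 17.2 J/cm². Comparing these wells with dark controls assumes that the cells and medium are indifferent to that light. With doxorubicin photosensitisation negligible, we need another absorber to get a slope.

DMEM contains riboflavin, which can generate peroxide under illumination, but it absorbs mainly ultraviolet and blue light and very little at 525 nm. SH-SY5Y cells are not appreciably pigmented either. Phenol red does absorb green light, so let's size up heating. A 0.32 cm² well receives about 30 mW, or 5.5 J over three minutes. If roughly a third is absorbed in 100–200 µL, we get a rise of roughly 2–4°C before allowing for any heat loss. In a plate cooling outside the incubator, that should be harmless.

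MTT also works best with firmly attached cells, whereas SH-SY5Y can lift during medium changes. Provided our dark controls get the same gentle change and bench time, ordinary losses cancel, and any extra loss caused by the drug is already part of the 80%. Three minutes of illumination should add little.

So we sketch a flat line at about 80% of the untreated dark control for 0.5, 1, 2 and 3 minutes, with ordinary scatter of roughly five to ten percentage points and no trend. That assumes we read MTT at the same interval after washout as for the dark figure.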